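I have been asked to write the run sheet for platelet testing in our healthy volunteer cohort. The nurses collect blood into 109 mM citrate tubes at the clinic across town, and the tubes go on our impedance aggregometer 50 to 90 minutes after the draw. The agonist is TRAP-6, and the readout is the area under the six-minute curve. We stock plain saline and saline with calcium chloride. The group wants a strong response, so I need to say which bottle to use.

Citrate binds calcium, so my instinct is to put some back. When does that go wrong? It can backfire in very fresh blood. About five minutes after the draw, the TRAP response with calcium is roughly 30% below its rested level, while the saline response is already full, so plain saline appears to win. Our tubes, though, are at least 50 minutes old, well inside the 30–120 minute window where calcium helps. That early depression is over before we start. I will specify the usual 154 mM NaCl with 3 mM CaCl₂.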